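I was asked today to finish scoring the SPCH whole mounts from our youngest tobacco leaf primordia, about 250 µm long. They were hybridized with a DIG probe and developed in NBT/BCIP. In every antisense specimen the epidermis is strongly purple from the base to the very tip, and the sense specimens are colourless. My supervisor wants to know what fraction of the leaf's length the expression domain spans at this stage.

Could the stain be shortening this domain? That happens when sparse expressing cells lie undetected in a pale area beyond the main zone, and it would send me to tyramide fluorescence and confocal imaging. Here the colour already reaches the tip, so greater sensitivity could not extend the span. The clean sense controls support the signal being specific. I'll use the brightfield images as they are, divide stained length by primordium length for each specimen, and report that the domain runs the full length at this stage.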